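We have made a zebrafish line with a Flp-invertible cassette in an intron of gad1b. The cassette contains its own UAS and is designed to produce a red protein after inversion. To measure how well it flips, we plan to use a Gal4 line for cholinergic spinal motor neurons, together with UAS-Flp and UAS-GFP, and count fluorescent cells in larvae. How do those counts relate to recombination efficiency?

Most people would equate efficiency with double-positive cells divided by green cells. However, red requires both inversion and expression, so that ratio equals the inverted fraction multiplied by the probability of detectable expression. The second factor may approach zero where the host locus is silent, as this GABA synthesis gene should be in motor neurons. Expect possible darkness, and treat the ratio as a lower bound. Silencing is a hypothesis from limited fly evidence, so check it here. Before rejecting a dark line, cross it to pan-neuronal Gal4 with Flp and look for patterned labelling.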